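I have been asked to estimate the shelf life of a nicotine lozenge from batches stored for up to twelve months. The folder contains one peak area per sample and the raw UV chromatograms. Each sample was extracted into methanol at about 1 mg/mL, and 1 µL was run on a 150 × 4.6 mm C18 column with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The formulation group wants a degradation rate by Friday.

My slope will rest on losses of a few percent, so I first need to trust the integration. That 5 mM worries me. Hexafluorophosphate is what retains nicotine here, and when it is so dilute, a microliter of methanolic sample can distort the peak differently on each run. I would normally dismiss an injection below 0.1% of the void volume, but here I could mistake a wandering shoulder for a degradation product.

Single injections cannot show repeatability. I will overlay six of the strongest extract and compare shoulders, widths, tailing and areas. If they vary, I will inject the same mass dissolved in mobile phase, then vary volume at constant mass to distinguish solvent effects from overload. Any extra peak needs its UV spectrum compared with nicotine's.

For reanalysis, I want 20 mM salt in the aqueous component, with extracts and standards in mobile phase. If the eluent and solvent are fixed, I will inject 0.5 µL. The safe salt threshold is not established, so either change gets another overlay. Only then will I fit a rate, flagging older points that cannot be verified.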